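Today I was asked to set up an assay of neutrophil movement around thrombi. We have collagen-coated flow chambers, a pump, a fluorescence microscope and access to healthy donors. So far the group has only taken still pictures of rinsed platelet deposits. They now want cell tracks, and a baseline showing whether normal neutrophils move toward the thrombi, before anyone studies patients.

My instinct is to reuse the rinsed preparation, since it is clear and its outlines stay put. But finished thrombi are not enough. The upstream crawling I need occurs while blood flows and thrombi grow, probably because attractants trail downstream from them. With buffer or an idle pump, my healthy baseline would resemble a chemotaxis defect.

So I need enough blood for half an hour of perfusion, plus dead volume. I will calculate flow from channel width w and height h as Q = γwh²/6, with γ at 100 s⁻¹. Much higher shear would mostly give me rolling. The coating will be 0.2 mg/mL fibrillar collagen, and the blood will be hirudinated, used within three hours and prelabeled with 1 µM DiOC6 and 2 µg/mL Hoechst.

After ten minutes, I will start filming and segment thrombi at successive times. I want crawling speed, heading and edge distance, with matched random tracks as the reference for proximity.

Evidence on how much washing slows cells is thin, so I will measure that in a separate channel.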